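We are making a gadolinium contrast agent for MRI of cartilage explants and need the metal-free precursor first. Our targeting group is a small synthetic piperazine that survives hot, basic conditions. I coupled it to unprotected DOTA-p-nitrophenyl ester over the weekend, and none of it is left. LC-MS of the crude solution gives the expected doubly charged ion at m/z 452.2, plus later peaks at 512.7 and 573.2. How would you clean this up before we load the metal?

Heat the crude solution at 70 °C for about 3 hours with stirring, and purify only afterwards. Steps of 60.5 between doubly charged ions correspond to 121 mass units, which points to your precursor with one and two extra p-nitrophenyl groups on the chelator. Check 633.7 for a third. Warming releases these groups and gives you more precursor, while running the column now would lose all the material that carries them.

Keep the base present during heating, so postpone evaporation and acidification. Then inject a cooled sample and confirm that 452.2 has grown as the later peaks have faded. Free p-nitrophenol is no guide, because unused reagent also produces it. The conditions are only a practical starting point, so continue with hourly samples if necessary and stop if the compound starts to degrade.

Finally, remove the solvent and separate on C18 in water/acetonitrile with 0.1% TFA, following p-nitrophenol at 317 nm. Freeze-dry fractions that reach 95% purity without adducts or stray metal complexes, and use that material for gadolinium loading.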